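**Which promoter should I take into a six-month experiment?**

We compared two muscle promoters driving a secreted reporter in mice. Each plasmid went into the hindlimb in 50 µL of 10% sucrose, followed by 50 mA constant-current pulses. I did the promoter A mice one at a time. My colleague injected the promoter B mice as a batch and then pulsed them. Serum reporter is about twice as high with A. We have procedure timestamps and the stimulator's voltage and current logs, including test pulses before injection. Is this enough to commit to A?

Serum reporter levels arise from both promoter activity and the amount of DNA delivered, and your groups probably differed in delivery. Sucrose lowers muscle conductance, G, so a fixed current produces a higher voltage and field. The drop is almost half gone after a minute and has vanished by about five. A wait of just a minute can cost around half the expression, so batching alone could explain B's deficit. Don't commit yet.

Start with your logs.

1. Work out each animal's interval between injection and pulse.
2. Calculate G = I/V for the test pulse and the treatment pulse, using delivered current.
3. Estimate the relative field as G_baseline/G_pulse, provided electrodes and settings matched. This is approximate because the electrode interface also contributes. Treat a ratio of one or less as no gain.

If B had longer intervals and lower ratios, promoter and delivery are confounded. Dividing expression by the ratio will not rescue the comparison, since expression need not be proportional to field. Repeat it with every mouse pulsed straight after injection.

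1. Interleave the constructs under one operator, and take baselines in uninjected muscle. Saline raises conductance, so it cannot stand in for baseline.
2. Have the stimulator armed, with about twice the baseline voltage available.
3. Use electrodes fixed to the injection needle if possible. Inject, center them in the bolus and trigger at once, keeping the recorded interval constant.
4. Recalculate the ratio for each mouse. Where there is no gain, inspect timing, positioning and leakage.

The recovery rate is not widely established and may differ on your rig. You can check it with one plasmid by measuring conductance and reporter after delays of zero, one and five minutes in separate mice. If your procedure forces a wait, set the current using conductance measured at that wait.

Choose A if it still wins once delivery is matched.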